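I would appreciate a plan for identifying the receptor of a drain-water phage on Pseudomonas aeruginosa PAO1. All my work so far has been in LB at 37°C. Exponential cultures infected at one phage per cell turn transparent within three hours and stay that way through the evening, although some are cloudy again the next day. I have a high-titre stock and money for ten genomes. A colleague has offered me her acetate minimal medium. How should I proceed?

Your exponential cultures turn transparent in LB, which means the phage already kills the parent well enough to select mutants there. Medium becomes an obstacle when sensitive cells display so little receptor that they survive and crowd out resistant ones, as can happen with Psl-binding phages in LB. That gives weak killing and persistent turbidity. Clearing followed by occasional late regrowth is what you would expect from rare resistant cells. You have no need for the acetate medium, so use LB from start to finish.

1. Start several cultures from separate colonies, so that your mutants will not all be siblings, and grow them to OD600 0.5.
2. Dilute and dispense into 90 wells, each holding 10⁸ PFU in a total of 200 µL. Begin with 10⁴–10⁵ cells per well, and plate a dilution to measure the actual number, N. Include phage-free growth controls.
3. Seal the plate and shake it at 37°C for about a day.
4. Count the wells that remain clear, K. The mutant frequency is −ln(K/90)/N. If K exceeds 80, use more cells. If it is below 20, check that survivors are resistant and use fewer.
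5. Take survivors descended from different starting cultures, streak each three times on LB agar and challenge them again beside the parent.
6. Sequence nine confirmed mutants and your parent stock. Look for a gene or pathway altered repeatedly in independent isolates.
7. Mix LB-grown exponential cells with phage at a multiplicity of 0.01, wait ten minutes, remove the cells and titre the free phage. Receptor mutants should leave almost the whole input, while the parent should deplete it.
8. Complement the candidate gene and confirm that adsorption and plaques both return.

Findings on medium effects are limited and inconsistent across labs. Check your own case by including a few wells with only about a hundred parent cells plus phage, which should stay clear.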